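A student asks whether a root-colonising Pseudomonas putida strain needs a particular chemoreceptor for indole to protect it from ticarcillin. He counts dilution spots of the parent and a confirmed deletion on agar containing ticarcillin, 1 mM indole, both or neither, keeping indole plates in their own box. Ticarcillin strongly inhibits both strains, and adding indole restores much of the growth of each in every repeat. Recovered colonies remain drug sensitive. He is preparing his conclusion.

Report that the chemoreceptor is not required, using the existing plates.

Question 1. When would more indole concentrations be needed?

Answer. They would be needed if the deletion seemed unprotected, because a mutation can raise or lower the protective dose. He would then vary both indole and antibiotic for each strain.

Question 2. Which observation makes that unnecessary here?

Answer. Indole reproducibly rescues the deletion at the standard 1 mM.

Question 3. Why is one concentration enough?

Answer. Protection without the gene, at any dose, shows that protection can occur without it.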